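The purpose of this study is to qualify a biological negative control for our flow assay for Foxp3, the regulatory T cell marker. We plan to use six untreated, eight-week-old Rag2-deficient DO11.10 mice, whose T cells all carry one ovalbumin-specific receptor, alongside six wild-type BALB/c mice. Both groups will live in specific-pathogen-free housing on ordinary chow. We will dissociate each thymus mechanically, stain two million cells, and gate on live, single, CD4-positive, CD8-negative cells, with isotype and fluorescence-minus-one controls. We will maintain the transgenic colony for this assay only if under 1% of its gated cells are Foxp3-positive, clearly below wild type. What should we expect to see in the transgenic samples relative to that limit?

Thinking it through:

Thymocytes generally turn on Foxp3 when their receptor binds self peptide strongly. Ordinary DO11.10 mice make some regulatory cells because endogenous alpha chains supply second receptors, but Rag2 deficiency closes that route. The remaining receptor is positively selected on I-Ad, so there should be plenty of CD4 single-positive cells, with no agonist to divert them into the regulatory lineage.

Could antigen arrive anyway? Ordinary chow is not normally a source of ovalbumin, and these mice are untreated. A cross-reactive microbial peptide might convert a few cells in the gut, but those would have to return to the thymus and make up one in a hundred cells of a constantly renewed population. That seems very unlikely at eight weeks.

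The transgene also changes the proportions of thymic subsets, so I wonder whether the gate will hold enough cells in both strains. Even if only 2% of two million cells fell inside it and half were lost, 20,000 would remain. The limit would then correspond to 200 events, with counting noise of about 14, which is easily distinguished from a handful. Any extra immature cells slipping into the transgenic gate would be almost entirely Foxp3-negative and could not push it over.

That leaves background staining. Dead cells and autofluorescent myeloid cells could be more common in one strain and mimic a weak signal, but the viability, singlet and CD4 gates remove most of them. The fluorescence-minus-one and isotype controls will show the remaining spillover and stickiness, while the wild-type samples will show that a blank result is not simply failed nuclear staining.

I am confident that the transgenic samples will fall well below 1%, probably around 0.1% or less and close to staining background, against roughly 3 to 5% in BALB/c. The colony should qualify, so go ahead as planned.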